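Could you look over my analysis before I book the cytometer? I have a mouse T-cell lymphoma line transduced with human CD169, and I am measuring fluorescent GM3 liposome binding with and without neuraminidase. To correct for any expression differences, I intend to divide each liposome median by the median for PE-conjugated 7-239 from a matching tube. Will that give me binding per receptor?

That division would erase part of the effect you want. Your cells' own sialic acids can restrict access for both the liposomes and 7-239, even though the antibody binds at nanomolar concentrations. Neuraminidase should therefore raise your denominator without any new CD169. Use 7D2 as the approximate abundance reference. It blocks ligand too, but its staining shifts little.

1. Incubate matched aliquots for one hour at 37 °C in buffer or 0.4 U/ml Clostridium perfringens neuraminidase, and check for reduced MAL-II staining.
2. Titrate 7D2 and 7-239 on each aliquot, keeping all probes in separate tubes.
3. Calculate each probe's treated-to-buffer ratio from background-subtracted medians.
4. Divide the 7-239 ratio by the 7D2 ratio. Values consistently above one, with little movement in 7D2, indicate unmasking.
5. Report liposome binding alongside 7D2, and confirm that blocking CD169 prevents it.

Should both antibodies rise markedly, immunoblot biotinylated surface protein to check abundance. The supporting evidence is narrow, so let your replicates tell you how large the shift is.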